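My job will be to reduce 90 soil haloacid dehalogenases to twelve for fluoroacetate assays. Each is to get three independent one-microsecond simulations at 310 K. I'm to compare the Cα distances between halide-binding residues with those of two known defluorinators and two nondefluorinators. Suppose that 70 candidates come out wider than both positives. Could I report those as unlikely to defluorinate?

Poor sampling is the obvious objection, but three long, independent runs will let me see whether the distances are reproducible.

What bothers me more is judging a whole protein by one small region, with four examples to define success. So few can separate by accident, and measuring precisely won't help if the deciding differences lie partly elsewhere. My two positives needn't span the widths that active enzymes have. I could be writing off good enzymes among those 70, and since rejects never get assayed, I'd never learn of it.

So I can't report that. Halide-pocket compactness doesn't sort defluorinators from other members of this family, nor does the tree, and the C-terminal tail contributes to specificity. I'll gather homologs with measured activity, negatives included, and make a structure-aware, full-length alignment with all 90. I'll train a 1,000-tree random forest and compare it with a nearest-homolog baseline on withheld clusters. If it holds up, nine slots go to diverse high scorers and three to lower scores, since the method is lightly validated. If neither predicts well, I'll choose all twelve for diversity.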